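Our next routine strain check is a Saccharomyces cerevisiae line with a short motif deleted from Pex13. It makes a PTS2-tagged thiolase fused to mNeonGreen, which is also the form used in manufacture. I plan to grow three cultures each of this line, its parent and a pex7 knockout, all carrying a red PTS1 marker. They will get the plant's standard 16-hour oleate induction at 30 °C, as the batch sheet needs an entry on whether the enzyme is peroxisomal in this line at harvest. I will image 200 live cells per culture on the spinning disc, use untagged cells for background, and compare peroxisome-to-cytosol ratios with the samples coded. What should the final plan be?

Sixteen hours is a long time for import to catch up. If the Pex13 deletion only slows the PTS2 route, thiolase could accumulate in peroxisomes until this line looks like its parent, whereas an early sample might show a clear lag. That would matter if I were asking whether the motif contributes to import. The batch sheet asks where the enzyme is at harvest, though, and slow import that has caught up by then is a legitimate pass.

The opposite risk is that oleate drives thiolase production beyond what Pex7 and its partners can carry, leaving a cytosolic pool that lighter expression would never produce. The folded mNeonGreen might add to that burden. But this is the manufacturing fusion under the plant's own induction, so any backlog belongs in the result, and the parent will show how much is normal. Weaker expression or a smaller tag would describe a process we don't run.

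I could have trouble locating peroxisomes if the deletion also impairs PTS1 import, since both routes depend on Pex13. I doubt a short deletion would abolish it, and a diffuse red signal would be obvious in the images. The pex7 knockout should retain red puncta with cytosolic green, showing what failed thiolase import looks like even if those cells fare poorly on oleate. Untagged cells cover autofluorescence, and coding protects against my choosing attractive cells. Two hundred cells should give a steady value for each culture, with the three cultures serving as replicates.

I will run the check as planned, imaging at 16 hours and comparing the line with its parent and the knockout. The entry will state whether the fusion is peroxisomal at harvest under standard induction, with the ratios alongside.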